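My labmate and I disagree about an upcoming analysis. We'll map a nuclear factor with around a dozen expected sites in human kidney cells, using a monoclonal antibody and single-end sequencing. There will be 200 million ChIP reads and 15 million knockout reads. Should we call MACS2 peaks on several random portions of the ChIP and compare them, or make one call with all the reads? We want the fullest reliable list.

Your choice is between two ways of bringing a large dataset level with a small reference: actually drawing fewer observations, or letting a calculation discount them. These sound equivalent, but an analysis with filters and thresholds needn't treat them alike, and more input doesn't guarantee more discoveries.

With a single call, MACS2 would discount your ChIP about thirteenfold. When sites are scarce, that can return around half as many peaks as portions close to the knockout's depth. One possibility is that duplicate removal caps narrow peaks while background keeps growing, but the cause is unknown and the evidence slight. Keeping every read could thus leave you believing that the factor binds six places when it binds twelve.

Use the portions. Sample a tenth of the ChIP five times with different seeds, before removing duplicates, to get 20 million reads apiece. Call each against the knockout at q = 0.05. Make the all-reads call too, but only to see whether it falls short.

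Next, generate generous lists from the portions with `-p 0.001 --scale-to large`, fixing the extension at your estimated fragment length. Filter every pair by irreproducible discovery rate, retaining peaks that consistently pass 0.01. Agreement with the strict calls suggests that the threshold isn't hiding sites. If the lists disagree, try other portion sizes and look for a stable set.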